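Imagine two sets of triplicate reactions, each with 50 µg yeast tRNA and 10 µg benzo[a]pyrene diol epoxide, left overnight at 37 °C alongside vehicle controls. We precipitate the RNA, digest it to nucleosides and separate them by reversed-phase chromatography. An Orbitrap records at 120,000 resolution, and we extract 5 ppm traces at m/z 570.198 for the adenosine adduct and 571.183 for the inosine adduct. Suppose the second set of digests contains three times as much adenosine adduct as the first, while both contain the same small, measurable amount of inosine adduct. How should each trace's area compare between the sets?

The two adducts differ by only one nominal mass unit, so the adenosine adduct's isotope envelope needs checking. With thirty carbons, its carbon-13 peak is about a third as intense as its main peak. If that entered the inosine trace, it could overwhelm a small real signal and make it appear to rise nearly threefold.

Carbon-13 adds 1.0034, however, placing that peak near m/z 571.202, whereas replacing the adenine amino group to give inosine adds 0.984. The gap is about 0.019, or 34 ppm, and a 5 ppm window extends only about 0.003 either side. Orbitrap resolution specified as 120,000 at m/z 200 falls to roughly 70,000 here, giving a peak width near 0.008 at half height. The ions are therefore more than two peak widths apart and should be recorded separately even if they co-elute. The nitrogen-15 peak near 571.195 is closer, but it is only about 2% of the parent and still lies more than 20 ppm away. Interference would require a very large excess together with co-elution, and any chromatographic separation reduces it further.

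Deamination during digestion could also link the two signals if the enzymes contained adenosine deaminase activity. A bulky substituent on the adenosine amino group makes that unlikely, and hydrolysis at that position would remove the hydrocarbon along with the nitrogen. In any case, the stated amounts are those in the finished digests. Ion suppression should likewise be similar between sets, since their matrices match and the adducts are minor components.

Within the linear response range, the m/z 570.198 trace should have about three times the area in the second set, while the m/z 571.183 trace should have about the same area in both.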